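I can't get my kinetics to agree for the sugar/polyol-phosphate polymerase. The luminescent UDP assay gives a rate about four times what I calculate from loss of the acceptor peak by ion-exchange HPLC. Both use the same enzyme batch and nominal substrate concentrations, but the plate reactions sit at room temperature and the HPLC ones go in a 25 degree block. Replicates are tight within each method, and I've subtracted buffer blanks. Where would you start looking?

Start with what each assay counts, because both could be right. UDP is released at every sugar addition, whereas an acceptor leaves its peak only once. A fourfold gap is what you'd expect if each chain started gains about four sugars, and a few degrees is unlikely to explain it.

The HPLC may also undercount acceptor loss. With galactose and glycerol-phosphate, the sugar shortens retention and the phosphate lengthens it, so chains of several repeats can stay in the acceptor peak, even on a shallower gradient. Your repeat and column may differ, so look for hidden products on a 25% polyacrylamide gel beside unreacted acceptor.

If the acceptor has a single label and you can resolve and assign the products, multiply each product's molar amount by the number of sugars added, sum these, and compare that rate with UDP release. If they agree, report acceptor consumption and total transfer separately.

If a gap remains, I'd check these in order:

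- The enzyme may hydrolyse donor or start unlabelled chains, which buffer blanks miss. Run enzyme with both donors but no acceptor, plus donors alone to reveal contaminating UDP.
- The other donor may contribute signal. If it's CDP-linked, test it and CMP in the detection reagent, and prepare UDP standards in the full reaction mixture.
- The HPLC points may be beyond the linear range. Keep acceptor consumption below about 15%.

For the next run, sample one reaction at 25 degrees for both assays at the same times. For simpler kinetics, omit the polyol donor and use an acceptor that takes one sugar, which should give an earlier product peak and matching rates.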